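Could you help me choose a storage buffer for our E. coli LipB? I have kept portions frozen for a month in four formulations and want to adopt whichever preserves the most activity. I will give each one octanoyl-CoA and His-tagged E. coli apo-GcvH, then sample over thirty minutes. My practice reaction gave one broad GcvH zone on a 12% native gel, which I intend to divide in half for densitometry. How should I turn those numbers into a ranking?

Change the gel before ranking anything, because splitting an unresolved zone gives arbitrary numbers. Quench each time point in SDS loading buffer to 1× and run 12% SDS-PAGE. Although it gains just 126 Da, octanoylated GcvH forms its own band below the apo protein. Mass predicts migration badly for this small acidic acceptor.

Check that an apo-plus-endpoint mixture resolves, and assign bands against a no-enzyme lane. Calculate lower / (upper + lower), calibrated with known mixtures, and rank the buffers by early slope at equal LipB concentration. Settle close rankings by HPLC.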